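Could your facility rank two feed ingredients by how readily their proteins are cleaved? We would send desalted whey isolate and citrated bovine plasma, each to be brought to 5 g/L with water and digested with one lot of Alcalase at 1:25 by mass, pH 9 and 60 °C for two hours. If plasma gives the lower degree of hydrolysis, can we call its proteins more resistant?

Variation in enzyme strength needn't worry you, since both digests share a lot. However, only one ingredient arrives in its native fluid. Whatever travels with a crude sample can hold back a reaction that a purified comparator undergoes freely. Sheep nasal swab extracts, for example, can inhibit PCR enough to make infected animals test negative.

Here the plasma carries the handicap, so you could credit its proteins with a resistance that they lack. Diluting helps with the swabs, but won't rescue your comparison: even at 5 g/L, plasma's dialysable components cut hydrolysis by about a third.

Let us dialyse it cold against distilled water, using a 14 kDa membrane, until the water stays near 1 µS/cm. We would then remeasure protein and recalculate both dilution and enzyme dose. Expect about 19% hydrolysis, and set that preparation against the whey.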